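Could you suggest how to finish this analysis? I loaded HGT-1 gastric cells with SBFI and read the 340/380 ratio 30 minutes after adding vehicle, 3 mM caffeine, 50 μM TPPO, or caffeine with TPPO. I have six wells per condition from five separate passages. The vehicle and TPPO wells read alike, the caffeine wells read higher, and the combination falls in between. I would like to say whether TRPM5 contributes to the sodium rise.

Go ahead with the usual blocker comparison. Trouble arises when a blocker changes the signal itself. At 500 μM, TPPO raises the HGT-1 signal about as much as caffeine, hiding TRPM5's contribution and making knockdown the primary test. Your TPPO wells match vehicle, so that problem is absent.

For each passage, calculate inhibition from the mean ratios as 1 − (combination − TPPO)/(caffeine − vehicle). Report the mean and confidence interval across the five passages. A reproducible reduction supports a role for TRPM5.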